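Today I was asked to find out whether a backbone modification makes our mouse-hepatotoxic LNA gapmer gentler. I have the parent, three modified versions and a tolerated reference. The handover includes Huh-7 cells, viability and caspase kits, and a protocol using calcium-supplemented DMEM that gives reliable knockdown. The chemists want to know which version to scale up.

I can't see an improvement unless the parent clearly hurts these cells, and on glucose, glycolysis may carry them through mitochondrial injury. I'll make them depend on their mitochondria by dosing in glucose-free DMEM plus 10 mM galactose, 10% FBS and 9 mM CaCl₂ for two to five days. That should sharpen the death and caspase responses, which I'll measure against oligo-free wells in identical medium. The gapmer evidence is sparse, so before crediting any modification I need healthy untreated cells and a clear gap between the parent and the tolerated reference.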